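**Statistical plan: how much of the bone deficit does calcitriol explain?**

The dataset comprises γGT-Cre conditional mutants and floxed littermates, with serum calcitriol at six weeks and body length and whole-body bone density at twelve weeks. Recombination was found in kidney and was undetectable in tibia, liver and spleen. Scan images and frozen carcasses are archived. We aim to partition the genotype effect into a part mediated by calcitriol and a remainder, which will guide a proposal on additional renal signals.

An immediate fit could mislabel vertebral malformation as a new renal signal. The remainder can absorb any route from genotype to bone outside calcitriol, and γGT-Cre can delete in spine despite a negative tibia.

Modeling will therefore follow two checks. We will assay spinal excision separately in several mutants, including deformed animals, with ear as a germline control. We will also radiograph the whole archive and tabulate vertebral wedging, fusion and tail curvature by genotype.

If either check implicates the spine, density of the excision-negative tibia becomes the primary outcome. Dropping visibly deformed mice would be insufficient, since normal-looking animals may also carry deletion.

We will regress calcitriol on genotype to obtain coefficient a, then the outcome on calcitriol and genotype to obtain b and c′, adjusting both models for sex. Assuming linearity, no interaction and no unmeasured confounding, a × b is the mediated effect and c′ the remainder.

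Little is known about how spinal deletion affects different crosses. We will call the remainder renal only if an independent proximal tubule driver reproduces it.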